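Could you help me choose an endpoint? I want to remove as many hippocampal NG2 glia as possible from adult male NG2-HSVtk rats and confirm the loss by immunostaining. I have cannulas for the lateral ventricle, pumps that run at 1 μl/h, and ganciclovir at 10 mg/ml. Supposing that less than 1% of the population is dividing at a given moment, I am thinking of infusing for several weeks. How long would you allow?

What stands out is that your timetable rests on how often these cells divide before any have been killed. That rate places no cap on their loss during infusion. In these rats, your regimen removes over 99% of hippocampal NG2 glia in two days. The likely reason is that survivors divide to replace their neighbors and so become vulnerable themselves.

Set the endpoint at 48 hours. At 24 hours, loss is roughly 85% and varies widely.

Because labs differ in their results, begin by giving transgenic littermates either ganciclovir or vehicle for two days. Compare hippocampal density on the infused side, where depletion is stronger. Score only cells with both NG2 and Olig2, so that pericytes stay out of the count.

Expect roughly three quarters of hippocampal neurons to be damaged or lost by then. Dropping to 0.5 mg/ml slows depletion but still causes neuronal loss by seven days.

Book the perfusions for day two, and treat the tissue as both depleted and injured.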